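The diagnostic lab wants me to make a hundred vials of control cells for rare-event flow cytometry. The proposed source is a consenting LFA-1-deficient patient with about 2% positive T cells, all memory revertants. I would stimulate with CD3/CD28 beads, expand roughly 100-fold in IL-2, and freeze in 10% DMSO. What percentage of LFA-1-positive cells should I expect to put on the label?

To write 2%, I would have to assume that a ratio survives six or seven doublings. That is true of a mixture only when its components keep pace with each other. If one stops dividing, its share roughly halves each time the rest double.

Strong stimulation lets the deficient cells grow normally, but that tells me nothing about the revertants. What is known, from just a few patients, is that these memory cells can fail to proliferate with CD3/CD28 or PHA. Terminal differentiation is a plausible reason, but unproven. With no division, I get 0.02 / (0.02 + 0.98 × 100), or about 0.02%, and death would lower that further. The exact loss with our beads is uncertain, but my low-positive control would probably be a negative one, and users would blame their staining.

I should expect virtually no positives, and I'll tell the lab so before anyone draws blood. If they need natural revertants, those must come from uncultured cells, in far fewer vials. Sorting the positives and growing them separately is unlikely to help, since the trouble lies in their own failure to divide. For a large batch, I'll expand the patient's cells as the negative component, restain with enough events to distinguish rare positives from background, and add healthy donor T cells to 2% just before freezing.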